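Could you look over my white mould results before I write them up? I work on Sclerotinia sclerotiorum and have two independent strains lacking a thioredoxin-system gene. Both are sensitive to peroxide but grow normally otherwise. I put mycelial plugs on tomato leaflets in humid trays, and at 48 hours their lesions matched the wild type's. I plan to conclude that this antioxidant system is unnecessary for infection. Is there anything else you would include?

Hold that conclusion. In Botrytis, detached tomato can disguise antioxidant defects visible on attached leaves of other hosts. Whether Sclerotinia behaves likewise needs checking, so pilot a panel.

Using equally aged plugs, inoculate all strains concurrently on your leaflets and intact tomato, bean, Nicotiana benthamiana and Arabidopsis plants. Analyse strain, host and their interaction, including run and plant, and present hosts separately if effects differ.

Then compare ordinary Arabidopsis with a line impaired in RBOHD activation. Divide the mutant/wild-type lesion ratio on impaired plants by that on ordinary plants. A result convincingly above one implicates the host's burst.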